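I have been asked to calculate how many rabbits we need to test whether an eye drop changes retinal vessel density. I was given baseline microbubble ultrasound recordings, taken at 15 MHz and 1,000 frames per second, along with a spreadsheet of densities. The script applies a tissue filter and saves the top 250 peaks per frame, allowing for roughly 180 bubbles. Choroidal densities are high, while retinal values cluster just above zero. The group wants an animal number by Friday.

My calculation depends on the retinal mean and variance, and both could be products of that top-250 rule. The script ranks peaks by brightness, so choroidal bubbles, clutter and noise may fill every place before a dim retinal bubble gets one. Allowing more places than bubbles doesn't prevent this. I could end up sizing an experiment around a layer that the software deleted.

First I'll see whether frames hit 250. If they do, I'll rerun with no limit and everything else untouched. Continuous retinal vessels above the vitreous background would invalidate the spreadsheet. The crowding explanation is unproven, but this rerun will tell me whether the limit matters in our recordings.

I can't take densities from the rerun either, because it will include false localizations. I need to suppress those at the source:

1. I'll register the frames using phase correlation.
2. I'll run singular value decomposition on about 800 frames at a time, removing tissue components up to the first inflection of the singular value curve.
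3. If tissue still shows, I'll add a temporal high-pass near 50 Hz. From v = c × cutoff / (2 × transmit frequency), with c = 1,540 m/s, that costs me axial flow below roughly 2.5 mm/s. Slower vessels would need a lower cutoff.
4. I'll measure the intensity standard deviation in a representative patch of vitreous and subtract it across the dataset.
5. I'll handle flow toward and away from the probe separately, dividing it by the sign of temporal frequency.
6. I'll localize without the limit, comparing a 3 × 3 pixel Gaussian kernel with larger ones.
7. I'll link by optimal assignment and drop tracks shorter than 10 consecutive frames.

I want an almost empty vitreous, two distinct layers and believable counts before I calculate the mean and variance. If an eye still lacks retinal vessels, I'll mark it "not reconstructed with these settings" while I examine filtering, plane, sensitivity and perfusion. The animal number comes after that.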